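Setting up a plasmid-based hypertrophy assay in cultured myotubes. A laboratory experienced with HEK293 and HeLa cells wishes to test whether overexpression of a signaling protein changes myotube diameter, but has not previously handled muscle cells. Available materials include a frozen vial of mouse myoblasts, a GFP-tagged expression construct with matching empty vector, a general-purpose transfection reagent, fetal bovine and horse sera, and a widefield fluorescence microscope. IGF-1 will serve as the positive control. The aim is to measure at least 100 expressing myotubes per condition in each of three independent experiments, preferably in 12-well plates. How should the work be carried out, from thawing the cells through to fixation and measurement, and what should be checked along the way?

Transfect the cells as myoblasts and then differentiate them, because myotubes take up plasmid poorly. Assuming they are C2C12, thaw into high-glucose DMEM with 10 to 20% fetal bovine serum, passage twice, and freeze spare vials. Always split below 70% confluence, since crowding erodes fusion capacity. First confirm that untransfected cells fuse within five days.

Seed about 80,000 cells per gelatin-coated well, with three wells per condition. At 70 to 80% confluence, transfect with 1 µg DNA and 2 to 3 µL reagent, changing the medium after six hours. Keep the cells attached for this step, since transfecting in suspension can impair later fusion, at least with GenJet. Check GFP the next day and, once nearly confluent, rinse and switch to DMEM with 2% horse serum. Feed daily. The control vector must express GFP so that tubes are selected alike.

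Add 100 ng/mL IGF-1 to additional vector wells from day 3. On day 5, or sooner if tubes start lifting, fix in 4% paraformaldehyde for 15 minutes, permeabilize, and stain for myosin heavy chain and nuclei.

Image random fields at 10x. Working blind, average three widths per GFP-positive tube with at least three nuclei. Compare experiment means (n = 3), checking that IGF-1 increased diameter each time.

If labeled tubes are scarce, optimize the reagent ratio or try nucleofection. Record fusion index too, because altered fusion also changes diameter and would call for an inducible construct switched on afterward.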